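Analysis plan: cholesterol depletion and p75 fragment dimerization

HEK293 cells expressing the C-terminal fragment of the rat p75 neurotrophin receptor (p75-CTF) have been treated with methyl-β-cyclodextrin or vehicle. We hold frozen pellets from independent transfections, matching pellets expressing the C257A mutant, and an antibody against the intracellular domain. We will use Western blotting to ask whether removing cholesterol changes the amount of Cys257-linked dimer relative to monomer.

The natural first choice is sample buffer without reductant, to protect the disulfide. However, p75-CTF prepared that way can smear heavily and yield little monomer, probably because protein is trapped in large aggregates. That could inflate our ratio by an unknown amount. Standard buffer with 5% β-mercaptoethanol risks breaking the dimer. We will therefore use **1% β-mercaptoethanol, about 140 mM**, which can clear the smear while sparing the transmembrane bond.

1. We will lyse pellets cold with protease inhibitors and 10 mM iodoacetamide. This limits new disulfides but cannot be relied on to prevent smearing.
2. Because the 1% figure rests on one laboratory's experience and the aggregation explanation is unproven, we will first run one lysate at 0%, 1% and 5%. Empty lanes will separate conditions, since reductant diffuses.
3. We will accept 1% if it gives less smear, a clear monomer and a retained dimer. We will lower it if the dimer vanishes, or raise it slightly if smearing persists. We will not substitute equimolar DTT, as even 20 mM can reduce purified dimers.
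4. All compared samples will receive the chosen SDS buffer, with identical heating and time in buffer, because both affect partial reduction.
5. We will probe for the intracellular domain, expecting monomer near 25–30 kDa and dimer near 50 kDa. The upper band must collapse on full reduction and be absent from C257A.
6. If the dimer is faint, fresh cells given 10 µM compound E for 16 hours will provide a positive control. They will stay outside the main comparison because γ-secretase inhibition changes the biology.
7. We will divide background-corrected dimer signal by monomer signal in each lane and compare treatment with vehicle within each transfection.

Our report will state the actual reductant concentration and treat ratios as relative measures, not cellular proportions. Noncovalent oligomers would require separate cross-linking, such as BS3 on intact cells.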